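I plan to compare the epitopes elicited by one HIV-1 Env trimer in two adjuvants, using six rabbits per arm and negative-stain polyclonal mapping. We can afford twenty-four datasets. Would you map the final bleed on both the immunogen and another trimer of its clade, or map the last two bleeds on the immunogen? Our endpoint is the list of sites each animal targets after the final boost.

A list is meant to be complete, yet your second design views a complex mixture through just one target. Such a view can omit components, probably because the strongest binders overshadow the rest, and sampling again may simply repeat the omission.

If one adjuvant boosts strain-specific antibodies more, its rabbits could seem to lack responses that they really have. You would then credit the other adjuvant with greater breadth.

I would choose the first design, because a heterologous Env trimer can reveal antibodies that the immunogen misses, notably on conserved gp41. Pick a stable, native-like one that binds your sera in ELISA. Complex each animal's Fabs separately with both, keeping conditions and particle counts alike between arms. Retain the immunogen, since its relative may miss apex responses, and compare adjuvants on each probe and on the combined lists.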